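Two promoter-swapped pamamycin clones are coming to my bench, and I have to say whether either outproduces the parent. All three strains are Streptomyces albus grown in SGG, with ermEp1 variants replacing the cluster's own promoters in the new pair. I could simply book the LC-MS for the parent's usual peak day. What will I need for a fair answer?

I'll need more than one booking. These swaps can make production start later and last days longer, for reasons still unsettled, so the parent's best day could shortchange both clones. Whether mine behave that way is something I must measure. I'll match the inocula, run three flasks per strain, and record congeners and biomass twice daily from inoculation through 96 h, adding an 18 h point. If the timing agrees, the usual day stays. If it doesn't, I'll start by trying separate harvests and leave rising cultures on the shaker.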